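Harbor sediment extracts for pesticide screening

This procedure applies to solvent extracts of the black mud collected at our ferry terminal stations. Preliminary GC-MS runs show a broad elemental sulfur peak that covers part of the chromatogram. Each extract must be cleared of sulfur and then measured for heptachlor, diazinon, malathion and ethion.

1. Use 10–40 mesh copper granules, because the severe pesticide losses associated with copper concern fine powder.
2. Activate with concentrated hydrochloric acid to strip oxide. Rinse three times each with ultrapure water, methanol and dichloromethane to remove acid and water.
3. Add until fresh granules stay bright, since sulfur content varies. Refrigerate overnight and top up if they darken.
4. Expect roughly 85–90% recovery from solvent, so don't default to tetrabutylammonium sulfite, which is no gentler overall.
5. Confirm recovery and sulfur removal in a spiked extract, because the evidence is limited to clean solvent.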